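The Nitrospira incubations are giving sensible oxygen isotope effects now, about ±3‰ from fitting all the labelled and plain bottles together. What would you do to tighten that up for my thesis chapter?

I'd first find out what is setting the ±3‰, and my bet is a trade-off between the isotope effects and nitrite exchange with water. Look at the parameter correlations, then refit with each nuisance parameter fixed in turn. Whichever shrinks the interval most is the one to measure independently, and simulating your next design with realistic noise will show whether it is worth running.

Also fit each bottle separately and plot the estimates, including any combined nitrate term, against water δ¹⁸O. True isotope effects don't depend on the water, but when exchange is fast, the label can magnify errors in modelling it and shift the fitted ones, which pooling hides. This may not affect Nitrospira, so keep the joint fit if there is no trend. If there is one, refit at several fixed, common exchange rates. Report any remaining drift as model uncertainty, favouring the plain bottles for natural-abundance use, though they may be biased too.

If exchange sets the interval, run cell-free bottles in plain and labelled water at the same pH, temperature and nitrite concentration. Include these in the fit, so that their uncertainty carries through. They constrain only abiotic exchange, so check whether the live bottles need more. A denser, washed inoculum also helps, because it leaves less time for abiotic exchange and brings in less old nitrate.

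For one further experiment, I'd use four waters, around ambient, +25, +50 and +100‰, in triplicate, with each culture batch spread across them and six to eight samples per bottle. Space the samples by nitrite consumed, from zero to about 90%, since the later points give the most leverage, and add one after complete oxidation. Measure δ¹⁸O in both nitrite and nitrate: the nitrite constrains its own isotope effect, while the final nitrate helps pin down water incorporation. Nitrite δ¹⁵N is a useful check on reaction progress because exchange leaves it alone.

If analytical scatter dominates instead, run duplicates at matched amounts with bracketing standards, keeping each bottle's series in one batch. Measure every bottle's water, analyse nitrite promptly, and confirm complete nitrite removal before measuring nitrate. If bottles in the same water differ more than duplicates do, independent cultures will buy you more than extra injections.

If there is no time for more bench work and the waters agree, give each bottle its own rate and starting concentration while sharing the isotope effects, and report profile likelihood intervals or bootstrap whole bottles. A well-supported ±3‰ is a respectable thesis result, so I'd only spend weeks on it if a narrower interval would change your conclusion, such as whether the effect is inverse. To test that, the fit must allow either sign.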